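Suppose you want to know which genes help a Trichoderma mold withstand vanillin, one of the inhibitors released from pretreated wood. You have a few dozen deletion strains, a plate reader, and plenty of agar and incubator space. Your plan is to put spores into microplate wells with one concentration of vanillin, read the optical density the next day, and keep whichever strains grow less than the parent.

Think about the strains you would throw away. In Neurospora crassa, a deletion strain can do about 40% worse than wild type on furfural agar and still look normal in a static, 20-hour microplate culture. Your mold may hide its sensitivity to vanillin in the same way. Agar is cheap for you, so put every strain on it as well as in the wells.

In both formats, use an untreated control and doses from mild to strong, because a difference can appear at just one of them. Follow the colonies for several days, until they have recovered and you can measure their extension. Divide each strain's treated rate by its untreated rate, and compare that ratio with the parent's. This keeps you from mistaking a naturally slow grower for a sensitive one.

In the wells, take frequent readings and record lag as well as final growth. Count germinated spores too, with and without vanillin, since both growth assays can miss a germination defect. Then keep every strain that differs reproducibly on any measure.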